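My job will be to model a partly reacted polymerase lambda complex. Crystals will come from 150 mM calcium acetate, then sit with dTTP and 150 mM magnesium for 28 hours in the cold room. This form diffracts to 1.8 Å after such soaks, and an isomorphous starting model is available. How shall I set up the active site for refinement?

The obvious fear is that so long a soak ruins the lattice, but diffraction to 1.8 Å answers that. Less obvious is that I'd be relying on a substitution I never observe. A replacement can finish in one spot and lag next door, and activity shows only that some molecules were competent at some time.

For me, the tempting reassurances will be magnesium at site B and density for the new bond. Neither identifies the ion in catalytic site A at freezing. In lambda that site can keep around 70-80% calcium through this sort of soak, though the reason isn't known. Building two magnesiums could mean naming A after its minority occupant.

My first model will have calcium and magnesium as alternatives at A, at 0.7 and 0.3, totalling no more than one. I'll hold their B-factors close to the surrounding oxygens and give site B and the reactant/product pair their own occupancy groups. Then I'll restart from 0.3 and 0.7, check convergence, and report the fractions as approximate.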